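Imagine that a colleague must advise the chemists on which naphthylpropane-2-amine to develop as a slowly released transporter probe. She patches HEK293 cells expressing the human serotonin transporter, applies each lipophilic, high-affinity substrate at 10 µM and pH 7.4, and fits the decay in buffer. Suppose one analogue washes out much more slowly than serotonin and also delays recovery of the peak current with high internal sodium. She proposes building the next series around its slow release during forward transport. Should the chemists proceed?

The recommendation is premature. With these compounds, rebinding can account for the whole difference from serotonin, and a buffer wash cannot distinguish that from slow release. The sodium experiment does not rescue the claim, because it uses different ionic conditions from those that support forward cycling. High affinity does not rescue it either.

What she most needs is decay measured in a blocker. Since laboratories disagree on these effects, she should first establish what happens on her equipment. At pH 7.4, she should test the analogue and serotonin at nearly saturating and tenfold higher concentrations, following each with buffer and, separately, with fast, saturating blocker. Her single concentration could have concealed a bell-shaped curve.

A downturn or washout rebound is reason to try external pH 5.5, exchanging 10 mM HEPES for 10 mM MES while the pipette stays at pH 7.2. This enlarges the currents and restores saturation, for reasons that are not fully settled. Km can roughly double, and a little rebound may persist. She should record serotonin in both baths and use acid only if it helps without compromising that response.

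Acid does not eliminate rebinding. With high potassium in the pipette, she should therefore go straight from a low, nearly saturating concentration, say 1.5 µM, into 100 µM cocaine at pH 5.5 within 100 ms. Serotonin gets the same treatment, and both decays get single-exponential fits. She should then repeat at 15 µM, allowing that decay there can stay somewhat slower, and list the ionic conditions beside every rate.

A surviving tail calls for lower concentration and pH and confirmation of rapid block. Only then would it suggest slow release or a slow conformational step. A rate equal to serotonin's gives just a lower limit on the inward-facing off-rate and removes her basis for choosing this analogue. The chemists should hold the series until the cocaine recordings are done.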